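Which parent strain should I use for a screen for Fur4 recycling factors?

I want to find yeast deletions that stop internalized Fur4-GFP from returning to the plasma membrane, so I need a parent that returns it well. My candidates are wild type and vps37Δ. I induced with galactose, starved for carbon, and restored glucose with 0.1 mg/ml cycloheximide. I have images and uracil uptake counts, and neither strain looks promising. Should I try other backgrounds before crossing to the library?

Rejecting vps37Δ on these data could cost you a suitable parent. It normally recycles Fur4 efficiently, but that dose of cycloheximide leaves the permease inside the cell. A screen in your refeeding medium would have no recovery for a deletion to abolish.

Retest the strain, using promoter repression to limit new synthesis. After 90 minutes in galactose, give glucose for 20 minutes and record baseline uptake. Remove carbon for about an hour, until the rim signal is gone. Refeed half the culture with glucose alone and half with glucose plus cycloheximide. At 3, 10, 30 and 60 minutes, take images and calculate 100 × uptake / baseline uptake.

Choose vps37Δ if fluorescence and transport return to the surface in the untreated half, and run the screen without the drug. The treated half makes a useful negative control. Wild type is unsuitable because it delivers Fur4 to the vacuole.

Don't substitute another translation inhibitor without testing it the same way, since the mechanism of the block is unknown.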